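I would have read a negative endotoxin test on a worm culture as meaning that no bacteria were there. But the test responds to lipopolysaccharide, which mycoplasma don't make, so they can be plentiful without registering. My note from this reading is that an assay for a whole class really reports one property, which some members may lack.

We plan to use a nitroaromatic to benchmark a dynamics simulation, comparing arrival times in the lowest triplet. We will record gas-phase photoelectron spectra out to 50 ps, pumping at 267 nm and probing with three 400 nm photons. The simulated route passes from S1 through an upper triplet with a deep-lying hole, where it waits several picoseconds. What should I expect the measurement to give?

The comparison assumes that every member of a varied set answers to the same probe, and a member that doesn't will be scored as missing. My equivalent of lipopolysaccharide is an accessible cation state. Removing the excited electron leaves the deep hole behind, making a high-energy cation that 9.3 eV may not reach. I therefore suspect the fit will have one step too few and suggest arrival within a fraction of a picosecond. We might reject a sound simulation, though the deep-hole explanation is still an inference.

I mustn't take an unseen intermediate for a short-lived one. I'll identify the correlated cation for every state, starting with triplets that have no low singlet partner, and estimate the outgoing electron's energy at each excited state's geometry. Values near or below zero will justify requesting extreme-ultraviolet time. Meanwhile, transient absorption in an alkane at 267 nm should show whether population pauses on the way, although its lifetimes can't serve as gas-phase benchmarks.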